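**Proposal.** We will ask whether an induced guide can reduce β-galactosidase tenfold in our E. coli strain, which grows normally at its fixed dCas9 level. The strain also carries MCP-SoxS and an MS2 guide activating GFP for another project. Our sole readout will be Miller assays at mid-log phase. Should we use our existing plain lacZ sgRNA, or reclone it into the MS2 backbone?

**Review.** The usual concern is dCas9 toxicity, but this strain tolerates its dose.

More interestingly, two unlike guides will draw on one protein, and in such arrangements the weaker binder loses out. Plain sgRNA appears to take dCas9 from MS2 guides, even without a target. Labs report mixed results, so anyone needing activation should check for this and give both guides the MS2 scaffold, which still represses downstream of a promoter despite recruiting SoxS.

Your cells may indeed become less green. However, GFP enters nowhere into your question, and the enzyme assay directly measures whatever repression this strain achieves. Recloning is unnecessary. Use the existing sgRNA, assay induced cultures alongside your normal non-targeting control, and see whether activity falls to a tenth.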